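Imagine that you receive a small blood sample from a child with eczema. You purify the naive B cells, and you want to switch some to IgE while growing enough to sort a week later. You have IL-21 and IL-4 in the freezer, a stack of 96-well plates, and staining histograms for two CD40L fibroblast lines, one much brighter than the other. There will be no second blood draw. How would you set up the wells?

Most of you would reach for the brighter line and plenty of IL-4, expecting more stimulation to give more cells. Unfortunately, that pairing may leave you the fewest. When IL-21 is present, even one nanogram per millilitre of IL-4 can cost you viability, and intense CD40L makes matters worse. Perhaps the cells are pushed to divide while switching breaks their DNA, but that idea is untested.

If you only wanted numbers, I would tell you to skip IL-4. You want IgE, so take the dimmer line and use lots of it, around four thousand feeders for a thousand B cells. Many weak feeders are not equivalent to a few strong ones. Add ten nanograms per millilitre of IL-21, and put IL-4 in on the first day only. When you feed, replace just the IL-21.

Now, your dim line may differ from mine, and we know little about variation between donors. So rehearse on spare cells with both lines, working upward from 0.1 nanograms per millilitre of IL-4 beside a zero control. Keep the lowest dose that gives enough IgE.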